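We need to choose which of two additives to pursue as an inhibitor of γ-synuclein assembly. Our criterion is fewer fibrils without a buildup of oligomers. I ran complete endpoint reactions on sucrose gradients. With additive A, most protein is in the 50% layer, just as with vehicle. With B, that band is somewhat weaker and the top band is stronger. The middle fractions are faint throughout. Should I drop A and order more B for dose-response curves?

These gradients cannot yet test either half of your criterion. Dense oligomers may occupy the 50% layer along with fibrils. A could have replaced fibrils with oligomers without changing the band, and B's remaining band could also be rich in oligomers.

Before ordering, remeasure A, B and vehicle. Centrifuge each unsonicated reaction in its own buffer, with no sucrose, at 100,000g for 30 minutes. Fibrils should sediment while dense oligomers remain in solution. The supernatant's concentration relative to the original gives s, and 1 − s is the fibril share.

Soluble protein is not necessarily monomer, so take each supernatant directly through 10–50% sucrose (113,000g, 4 hours). Using volume-corrected band intensities, find the proportion m that migrates like fresh monomer. Monomer is then sm and oligomer is s(1 − m), including whatever reaches the bottom.

Advance an additive only if it lowers 1 − s without raising s(1 − m) relative to vehicle.

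Support for hidden oligomers comes mostly from one variant, and additives may alter sedimentation. Confirm by electron microscopy that each pellet is fibrillar and that no fibrils have carried over into the supernatant gradient.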